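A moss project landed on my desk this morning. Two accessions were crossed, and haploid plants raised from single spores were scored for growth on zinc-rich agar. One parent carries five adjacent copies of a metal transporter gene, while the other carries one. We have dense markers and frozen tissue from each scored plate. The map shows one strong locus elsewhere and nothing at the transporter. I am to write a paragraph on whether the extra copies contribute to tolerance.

For now, I can only write that no haplotype effect was detected. Markers tell me whose chromosome a plant received, but a tandem array can lose copies between unchanged markers, blurring a real effect. I have no evidence on how often that happens in moss, so I should check.

The frozen tissue is what I need most. I will run quantitative PCR on every scored plant against a single-copy reference and plot the counts by haplotype. Dividing the gap between class means by the parental gap of four gives the fraction of a linear effect that the markers retain.

Then I will regress growth on copies, the strong locus and their interaction, reporting a dosage slope and confidence interval for each allele at that locus. Pooling could bury a response confined to one background. I will note thinly represented combinations, check for saturation, and repeat the fit within the five-copy parent's haplotype to separate dosage from neighboring variants.

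Confirmation needs matched, recounted clones, including a single-copy one in the responsive background. My paragraph can dismiss dosage only if these tests rule out a meaningful effect.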